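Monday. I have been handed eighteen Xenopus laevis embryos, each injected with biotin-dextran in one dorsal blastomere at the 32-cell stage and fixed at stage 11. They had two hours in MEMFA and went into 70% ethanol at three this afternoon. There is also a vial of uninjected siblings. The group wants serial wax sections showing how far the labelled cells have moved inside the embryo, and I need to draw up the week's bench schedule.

My instinct is to pencil in 30 minutes of xylene, since they are small and I don't want them brittle. However, stage 11 is still full of yolk, and for such embryos overnight clearing is reported to give better sections. Possibly alcohol lingers in the yolk after a short bath and shuts the wax out. That is unproven, and the advice comes from a single lab without any measure of the gain, so the siblings go first.

Their 24 hours in 70% ethanol will be up on Tuesday afternoon. I will start absolute ethanol at four, absolute isopropanol at five, and pure xylene at six, at room temperature. Taking them out at eight on Wednesday gives 14 hours, within the 12–16 hour working range. Then they get one hour in 65°C paraffin before I embed and cut at 10 μm.

If the vegetal mass and blastocoel roof hold together, the injected embryos will follow. Biotin-dextran survives this schedule, so I can still detect it with streptavidin–alkaline phosphatase.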